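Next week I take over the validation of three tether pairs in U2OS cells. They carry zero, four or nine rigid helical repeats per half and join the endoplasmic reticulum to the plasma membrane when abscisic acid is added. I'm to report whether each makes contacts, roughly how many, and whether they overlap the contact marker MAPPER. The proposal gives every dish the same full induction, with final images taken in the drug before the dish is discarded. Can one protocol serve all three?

Three spacer lengths make me think about timing. In U2OS cells, the longer rigid versions assemble contacts sooner, spread them over more area and release them more slowly, leaving more at the end of a recovery movie. That would matter if I were washing out the drug and assuming that every dish had reset after the same wait. I would then have to compare recovery at matched expression.

Here, though, the experiment ends with the drug still present. Nothing has to recover, and no cell gets a second induction. My three readouts are also ones for which spacer length can be ignored with these tethers in this cell line. All three lengths form contacts, in roughly similar numbers, and those contacts overlap MAPPER.

So the ordinary workflow will do.

1. I'll transfect each tether pair with MAPPER under the same conditions and include vehicle-treated dishes.
2. I'll choose healthy cells expressing both halves and the marker, and photograph them before treatment.
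3. I'll add the same concentration of abscisic acid to each test dish, wait the planned induction period, and image with the same microscope settings.
4. I'll segment the plasma membrane tether channel, using a top-hat filter to remove background, an Otsu threshold to find spots and morphological cleanup to refine them.
5. I'll count spots per cell before and after treatment, then lay the masks over the MAPPER images to score overlap.
6. I'll summarize each construct with a statement of whether contacts formed, an approximate count and a representative overlay.

Those steps answer everything I've been asked, and a washout series would contribute nothing to the report. I'll book the microscope and run all three pairs on the single proposed protocol.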